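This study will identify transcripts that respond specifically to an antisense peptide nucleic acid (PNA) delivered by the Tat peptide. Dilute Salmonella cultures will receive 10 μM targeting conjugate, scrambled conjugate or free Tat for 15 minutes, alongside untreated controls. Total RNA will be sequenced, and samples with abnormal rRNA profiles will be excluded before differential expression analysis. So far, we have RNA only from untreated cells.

Before making libraries, we will validate extraction on cells given each intact conjugate, since free Tat or another carrier's conjugate can falsely reassure. Hot formamide can substantially displace 23S and 16S bands after Tat-PNA exposure despite column purification, which would make us exclude our essential samples. We will instead lyse with 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature, which avoids the displacement with identical miRNeasy columns. Because supporting evidence is narrow, we will confirm on a denaturing gel that treated and untreated bands align.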